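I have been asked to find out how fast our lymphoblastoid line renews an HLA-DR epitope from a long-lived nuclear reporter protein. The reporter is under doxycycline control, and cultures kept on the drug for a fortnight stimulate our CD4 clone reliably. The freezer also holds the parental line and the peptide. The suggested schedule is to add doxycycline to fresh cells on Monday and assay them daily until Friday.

That schedule would include days of protein accumulation. I need to clear the fortnight-old cultures and watch them recover. Brief acid washes are thought to spare class II, but citrate/phosphate at pH 3.1 for 20 minutes on ice can erase recognition without killing these cells. I'll neutralise, wash, reculture, and fix samples immediately and over several days, plotting (stripped − parental)/(unstripped − parental). Few epitopes have been tested this way, so I'll first confirm a near-zero starting signal, good viability, and a response when I add peptide back.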